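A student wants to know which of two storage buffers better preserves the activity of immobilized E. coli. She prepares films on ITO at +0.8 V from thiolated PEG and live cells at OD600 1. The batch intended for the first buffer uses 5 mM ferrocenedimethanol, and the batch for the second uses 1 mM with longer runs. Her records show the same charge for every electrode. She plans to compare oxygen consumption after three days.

These charge readings arise as the electrode oxidizes ferrocenedimethanol, which diffuses outward and oxidizes PEG thiols into crosslinks. The instrument counts every mediator oxidation, whether or not a crosslink follows.

**1. Will her two batches enter storage with similar amounts of gel?**

They are unlikely to. Below about 2 mM, expect little gel even at her modest cell density. Cells probably reduce the mediator and send it back to the electrode, although this explanation is inferred. When consumption nearly equals supply, additional seconds accomplish little.

**2. How would that affect her conclusion?**

The second batch would start with far fewer trapped bacteria. It would consume less oxygen, and she could blame a perfectly good buffer.

**3. What should she do instead?**

She should make every film at 5 mM, using the same duration, such as 60 s, and the same delay after loading. She should check thickness and cell number in confocal stacks of rinsed films, with about 0.1% of the PEG fluorescently labeled. She can then assign films randomly to buffers and compare each with its own starting activity.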